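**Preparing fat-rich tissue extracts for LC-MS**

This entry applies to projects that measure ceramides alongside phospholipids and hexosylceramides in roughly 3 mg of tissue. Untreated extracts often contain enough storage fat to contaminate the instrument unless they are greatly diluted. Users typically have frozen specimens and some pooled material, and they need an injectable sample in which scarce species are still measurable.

1. Add class-matched standards, including deuterated ceramide, before extracting and drying. They compensate for losses in the calculation but do not recover signal.
2. Make up methanol with precisely 2% water by volume. **Do not substitute 95% methanol.** Ceramides of all chain lengths shift toward hexane as water rises. Their signal is about three quarters of the anhydrous value at 2%, and under half at 5%.
3. Combine the extract with 1 mL of this solvent and 2 mL of hexane. This much water suffices to expel most triglycerides and cholesteryl esters, while phospholipids and hexosylceramides stay behind.
4. Vortex three times, 30 seconds each, to equilibrate, and centrifuge for five minutes to separate the layers.
5. Dry the lower layer under nitrogen at 30°C. Reconstitute it with less dilution than crude extract needs, to gain sensitivity.
6. Validate each new tissue, because these estimates may not transfer. Examine both layers of triplicate pools at 0%, 2% and 5% water, and select the driest condition that removes sufficient fat.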